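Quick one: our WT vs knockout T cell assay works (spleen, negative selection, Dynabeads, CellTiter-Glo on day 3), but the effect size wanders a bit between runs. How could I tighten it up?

I'd start with cell input and the bead-to-cell ratio, because small counting errors change both and grow over three days. Count viable cells twice after selection, vortex the beads well, and dispense them from one frequently mixed suspension. About 50,000 cells per well at 1:1 is a good starting point. Read a separate day 0 plate with CellTiter-Glo so you can normalize each prep to its own input.

After that, I'd work through these:

- Use sex-matched littermates around 8 to 12 weeks old, processed together. Check purity, CD4:CD8 ratio and CD44/CD62L, since starting composition affects growth, and plate equal CD3+ numbers.
- Run one titration of cells and beads, then choose conditions below the plateau, where differences aren't compressed.
- Keep the harvest hour, serum lot, bead lot and any IL-2 constant.
- Put both genotypes on each plate and fill the outer wells with PBS to limit evaporation.
- Equilibrate plates to room temperature for 30 minutes, add reagent, shake for two minutes and read ten minutes later.
- If your knockout could affect NK development, compare CD3-negative NK1.1+ cells (NKp46 and CD122 in BALB/c) between genotypes at plating and harvest. Immature NK cells lacking CD49b can escape selection and divide alongside T cells, adding ATP. If carryover differs, test whether your effect holds with sorted T cells.

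Some wandering is normal, so analyze log-transformed values with run as a blocking factor and mouse as the replicate. If it still varies too much, try CellTrace Violet with counting beads, gating on CD4+ and CD8+ cells. ATP reflects cell size and metabolism as well as number, and flow will separate division from survival.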